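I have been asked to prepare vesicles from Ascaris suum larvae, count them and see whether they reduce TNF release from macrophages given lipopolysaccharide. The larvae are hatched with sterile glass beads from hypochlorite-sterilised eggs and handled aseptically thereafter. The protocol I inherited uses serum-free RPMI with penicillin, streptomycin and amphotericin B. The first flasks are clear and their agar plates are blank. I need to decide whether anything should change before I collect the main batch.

My first thought with Ascaris is mycoplasma. Adults taken from an intestine can bring it with them, and it can survive washing and these three drugs, go unseen on agar and end up among the vesicles. For those worms I would put ciprofloxacin in the washes and medium and run a specific test on every harvest.

These larvae, though, have never lived in a gut. Hypochlorite destroys mycoplasma on the egg surface, and neither the hatching method nor the medium brings in animal material. That route of contamination is absent, so I will keep the inherited protocol.

1. I will separate active larvae from shells, rinse them in sterile medium and culture them at 37 °C with the usual three drugs.
2. Each day I will collect and replace the medium, plate a sample and check motility. I will discard contaminated harvests and stop before the larvae decline, since dying tissue sheds debris.
3. I will spin out larvae and debris, concentrate the supernatant and isolate vesicles by size exclusion. Ultracentrifugation would also serve, but we already have columns.
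4. I will report the counts as particles, because some of the objects recovered will not be vesicles.
5. I will measure endotoxin in the final stock. Multiplying that concentration by the fraction of the well volume I add gives the exposure, so 10 µL in a total of 200 µL delivers one twentieth of the stock concentration.
6. I will compare TNF after lipopolysaccharide with and without vesicles. My controls will be untreated cells, vesicles alone, a vesicle-depleted fraction and larva-free medium taken through the same processing.
7. Before making pooling routine, I will confirm that different days give similar activity.

I see no reason to add a fourth drug whose effects on vesicles are uncertain. The main collection can go ahead.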